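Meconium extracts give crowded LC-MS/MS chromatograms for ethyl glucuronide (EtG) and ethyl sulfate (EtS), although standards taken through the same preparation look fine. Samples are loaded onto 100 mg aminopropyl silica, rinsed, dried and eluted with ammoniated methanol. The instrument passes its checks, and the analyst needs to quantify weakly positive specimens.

Ammoniated methanol also elutes meconium interferences. Switch to 1 mL of 5:95 ammonium hydroxide (25%)/acetonitrile, which releases EtS while EtG and interferences remain bound. Only afterward, wash away the interferences with 1 mL of 1% formic acid in methanol, then 1 mL methanol. Dry the bed and elute EtG with 1 mL of 3% formic acid in methanol. Evaporate the eluates separately. Sorbent brands may differ, so check each fraction using spiked meconium, and weaken the acid wash if it carries EtG.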